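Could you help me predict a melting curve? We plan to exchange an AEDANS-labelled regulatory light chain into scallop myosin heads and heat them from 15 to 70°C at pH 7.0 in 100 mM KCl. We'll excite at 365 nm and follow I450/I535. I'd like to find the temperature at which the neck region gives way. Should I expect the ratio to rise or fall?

Your reporter rides on a piece that can leave the assembly. Whenever that is so, heating can give it a new environment supplied by the detached piece alone. That needn't be more watery than the old one, since a lone subunit may shelter a probe better than the complex does.

Your detachable piece is the regulatory chain. If you wait for a falling ratio to announce its departure, you could dismiss a rise as aggregation and miss the event you want. There is reason to suspect this: AEDANS on myosin's essential light chain can peak near 491 nm bound and 486 nm free, so its blue step on heating probably reports release as the neck melts. That evidence is limited, and can't fix the sign for your chain.

Get your prediction by recording spectra of your labelled chain at 15°C, both free and bound, in the same buffer. If the free chain is bluer, release should raise the ratio, and if redder, lower it. If they match, release alone can't explain a step. Then heat the free chain through the same ramp. A flat trace would suggest that any step in the heads requires the complex.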